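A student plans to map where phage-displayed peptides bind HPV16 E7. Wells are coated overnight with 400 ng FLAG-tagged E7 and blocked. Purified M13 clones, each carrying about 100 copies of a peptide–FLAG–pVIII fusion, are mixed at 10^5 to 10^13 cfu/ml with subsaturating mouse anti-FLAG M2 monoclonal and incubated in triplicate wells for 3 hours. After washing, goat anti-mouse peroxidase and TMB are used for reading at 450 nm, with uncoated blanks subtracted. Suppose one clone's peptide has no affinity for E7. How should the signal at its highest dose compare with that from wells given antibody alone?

The signal measures how much M2 remains on the coated well after washing. The intended logic is that a phage binding E7 near the tag obstructs M2 and lowers the signal, while a non-binding phage leaves it unchanged. That only works if the phage has no other way of interfering with the antibody.

Here, however, every displayed fusion contains FLAG, the epitope that M2 recognises. At 10^13 cfu/ml and about 100 copies per particle, there are roughly 10^15 tags per ml, or 1.7 µM. By comparison, 400 ng of tagged E7 is roughly 30 pmol, or 0.3 µM in an assumed 100 µl well, and only part of that will adsorb with its tag accessible. The phage tags therefore outnumber the plate's tags and greatly exceed the subsaturating antibody. Their concentration is also well above M2's roughly nanomolar dissociation constant, and they meet the antibody in solution before it reaches the plate.

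Most M2 will consequently bind phage. Because this clone does not attach to E7, those complexes will be washed away. Subtracting uncoated blanks cannot correct for the lost antibody. Mapping would require phage without FLAG, or an antibody against an E7 epitope absent from the phage.

At the highest dose, the signal should be far below that of antibody alone, probably near background, even though the peptide has no affinity for E7.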